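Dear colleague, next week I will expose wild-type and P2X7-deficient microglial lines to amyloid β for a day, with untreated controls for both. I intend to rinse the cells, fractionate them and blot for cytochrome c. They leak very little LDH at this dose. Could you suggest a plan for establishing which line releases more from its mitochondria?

Measure what the mitochondria lose. Released cytochrome c appears to leave in microvesicles, loaded in a P2X7-dependent way, so cytosolic bands can narrow or invert your difference.

Normalize mitochondrial cytochrome c to an unchanged marker such as VDAC, giving m. Compare 100 × (1 − m_treated/m_untreated) between lines, each against its own control.

Keep the medium despite the low LDH. Recover cells at 800 × g, then vesicles at 10,000 × g. Support for export is still thin, so check whether vesicular and cytosolic cytochrome c gains explain the loss. Otherwise, report net depletion.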